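A measurement that sweeps up several things will exaggerate whichever one we name it after.

Take ANGPTL3, a blood protein that inhibits a fat-cleaving enzyme when three of its chains join. Ordinary antibody tests also count single chains, which appear to be inactive and to predominate in serum. The active supply therefore looks larger than it is.

Or take arginine-rich calf thymus histone, a powder of DNA-packaging proteins traditionally treated as histone H3. It can consist mostly of other histones, so weighing it overstates the H3 dose. Both totals are accurate, but mislabelled.

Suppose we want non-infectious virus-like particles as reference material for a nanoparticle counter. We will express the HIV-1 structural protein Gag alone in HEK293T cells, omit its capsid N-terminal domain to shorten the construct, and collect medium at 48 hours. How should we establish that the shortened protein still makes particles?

The tempting method, filtering the medium and spinning it through sucrose, is another such total. Particles correspond to the three-chain protein or the true H3, but any other sedimenting Gag joins the same gel band. We could end up calibrating with debris.

This deletion can give a strong band, even by Coomassie staining, while forming no recognisable particles, probably because aggregated Gag leaves on scraps of membrane. The evidence is limited to one mutant in one cell line.

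Fix the producer cells at harvest and examine thin sections by electron microscopy, alongside full-length Gag and empty vector. Look for dense spherical shells about 100 nm across, both budding and free. If you find only broad membrane patches despite a band, image the pellet too. Call the domain dispensable only once you have seen particles.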